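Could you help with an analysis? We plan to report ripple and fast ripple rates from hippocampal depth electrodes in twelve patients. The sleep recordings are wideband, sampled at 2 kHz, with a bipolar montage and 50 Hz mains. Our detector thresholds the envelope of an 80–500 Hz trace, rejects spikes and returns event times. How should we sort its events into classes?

Start with what those times tell you. Your events are chosen for having energy inside a band, whereas the classes depend on where their energy peaks. For anything short-lived, these can differ. A few cycles spread over a wide range of frequencies, so a strong event centred outside a band can still deliver enough inside it to cross a threshold. If you then look only within the band, you see its flank and take that for the summit.

In your recordings, a large 65 Hz burst can trigger the detector however steep the filter, and spike rejection passes it because it really is an oscillation. Classified from the detection trace, it would inflate your ripple rate. Such events can make up about a fifth of detections, though the evidence is limited and your share may differ.

So an 80–500 Hz detection doesn't establish an 80–500 Hz event. Use the filtered envelope for timing only. Cut one second of unfiltered signal around each event, compute a Stockwell transform, and read the spectrum at the envelope maximum. Search from 60 to 500 Hz, checking that a trough separates the peak from slower activity. Call peaks below 80 Hz gamma, those from 80 to under 250 Hz ripples, and those from 250 to 500 Hz fast ripples, and report all three rates per channel.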